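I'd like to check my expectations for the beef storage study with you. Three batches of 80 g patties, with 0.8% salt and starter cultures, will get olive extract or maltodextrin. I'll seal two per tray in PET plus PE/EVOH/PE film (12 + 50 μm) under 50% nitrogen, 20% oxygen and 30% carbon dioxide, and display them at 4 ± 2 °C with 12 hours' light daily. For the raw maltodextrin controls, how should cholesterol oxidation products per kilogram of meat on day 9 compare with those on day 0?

Your starting material is membrane cholesterol, roughly 600 to 700 mg per kilogram of beef, so converting just 0.1% gives a measurable amount of oxides. Mincing brings it into contact with haem iron and oxidising unsaturated lipids, salt encourages the reaction, and display light adds photo-oxidation. Maltodextrin offers little protection.

I did wonder whether the meat and starter cultures could use up the oxygen inside that barrier film. They will consume some, but a few hundred millilitres of headspace holds roughly a few millimoles, whereas the cholesterol oxides need only around a micromole. Oxygen would have to disappear almost completely and early to prevent accumulation, which is unlikely under refrigeration. The cultures may slow oxidation, but probably won't stop it.

Once formed, the hydroperoxides mostly become 7-hydroxycholesterols and 7-ketocholesterol, with epoxides and triol forming alongside, all of which normally count in your total. Some can react further or bind to protein, but those losses would have to match production to flatten the trend. That is more plausible with strong heating or long storage than after nine cold days. The products are also non-volatile and stay with the lipid, so little escapes in drip. Cold saponification with an internal standard should recover them comparably on both days.

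Finally, water loss could inflate a figure expressed per kilogram of meat. However, the sealed film passes very little vapour, and condensation and drip should remove only a few percent of the weight. A 3% loss raises concentration by about 3%, while an apparent doubling would require each 80 g patty to shrink to 40 g.

I would therefore expect the raw maltodextrin controls to contain clearly more cholesterol oxidation products on day 9 than on day 0, reflecting real formation. A rough estimate is double to several times the starting level, with 7-ketocholesterol and the 7-hydroxycholesterols prominent.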